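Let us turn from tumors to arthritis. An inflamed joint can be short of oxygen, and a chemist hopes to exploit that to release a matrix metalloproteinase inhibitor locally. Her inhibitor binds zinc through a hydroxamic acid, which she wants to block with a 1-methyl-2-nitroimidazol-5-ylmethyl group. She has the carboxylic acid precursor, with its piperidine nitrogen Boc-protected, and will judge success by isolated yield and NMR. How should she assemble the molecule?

Most of you will disconnect at the amide bond, because a preformed alkoxyamine guarantees linkage through oxygen. That works for nitrobenzyl. For this nitroimidazole, however, the required alkoxyamine is unstable. How quickly it breaks down, and by what mechanism, is unsettled, so working fast is no dependable remedy.

She should therefore reverse the order. Carbonyldiimidazole followed by hydroxylamine hydrochloride gives her the Boc-protected hydroxamic acid. She deprotonates it with about one equivalent of sodium hydride in dry DMF, at −5 °C for 20 minutes. Then she adds the chloromethyl nitroimidazole and lets the flask come to room temperature, stirring for 18 hours. Acid removes the Boc group last. The chloride is a powerful alkylator, and hydride in DMF can run away, so she works small and never heats.

Won't nitrogen compete? With the other nucleophilic nitrogens protected, the oxygen-linked product can form in around 70–85% yield. That figure rests on one cinnamic scaffold, so she pilots hers and looks for an oxygen-bound methylene by carbon NMR. Mass alone cannot separate the two possibilities.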